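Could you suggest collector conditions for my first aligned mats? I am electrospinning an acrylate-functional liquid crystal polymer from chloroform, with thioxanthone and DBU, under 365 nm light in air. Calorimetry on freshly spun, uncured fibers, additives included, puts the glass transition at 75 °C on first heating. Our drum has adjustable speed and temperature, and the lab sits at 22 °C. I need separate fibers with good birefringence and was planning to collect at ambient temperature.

Collect at ambient temperature, as you planned. Warming the drum to around 50 °C is worth trying when oligomers with a glass transition below room temperature are cured in air. Those land soft and keep merging and relaxing until they gel, so faster curing can protect them. Your fibers land about 50 degrees below their glass transition. They vitrify, which holds their shape and orientation without waiting for crosslinks.

First adjust concentration, voltage and feed rate until the jet is steady and the fibers arrive dry and free of beads. Then raise the drum speed until they lie parallel without breaking. Examine their shape by electron microscopy and their mesogen alignment by polarized microscopy. If you see fused junctions, check for wet deposition, and reduce the feed or lengthen the flight path.

Finally, wash a spare piece in dichloromethane to see whether a network has formed. Glassy fibers can look excellent while remaining soluble, so confirm the cure before any use involving solvent or high temperatures.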